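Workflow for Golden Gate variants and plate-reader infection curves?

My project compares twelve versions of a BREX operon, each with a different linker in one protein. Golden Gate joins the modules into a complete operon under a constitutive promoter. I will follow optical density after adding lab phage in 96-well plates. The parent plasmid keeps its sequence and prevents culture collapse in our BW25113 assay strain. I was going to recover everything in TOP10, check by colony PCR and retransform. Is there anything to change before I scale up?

Every infection curve describes a plasmid that first had to get through the strain you recovered it in. If an active defence operon harms that strain, broken copies are favoured, whichever assembly chemistry or readout you use. Colony PCR misses small lesions, so a collapsing culture could wrongly condemn a good linker.

Drop the TOP10 step and transform the Golden Gate reactions directly into BW25113, where you know the system stays intact and works. That matters more than colony yield.

Assemble the parent in parallel, sequence whole plasmids from several colonies per design, and store verified clones in BW25113. Run at least three biological replicates with parent, empty-vector and target-gene deletion controls.

If both parent and variants show varied inactivating changes, try another host before screening further. Damage confined to a variant points towards its linker, while one repeated error points towards a faulty module.

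Support for this is narrow, and TOP10 may be fine. To check, split a parent assembly between both strains and compare the proportions of intact, protective clones.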